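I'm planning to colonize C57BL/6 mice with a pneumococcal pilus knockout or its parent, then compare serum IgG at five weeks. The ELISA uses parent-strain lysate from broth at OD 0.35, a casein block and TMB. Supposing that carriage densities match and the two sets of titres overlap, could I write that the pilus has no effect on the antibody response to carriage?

Best answer: Look at where your two lots of bacteria grow. One induces the antibodies on a living surface, and the other detects them after a few hours in a tube. Cells in such different circumstances make different proteins, and an assay can only compare responses to what it contains.

Colonizing pneumococci form biofilms, and some antigens that are plentiful there are probably scarce at OD 0.35. If your knockout changes the response to those, the titres could overlap anyway. You could claim only that you detected no difference against broth lysate. Whether this particular gene matters would remain open.

Sera from carriers react more strongly with biofilm lysate, and a difference between groups can appear on that coating alone. The benefit depends on a strain that forms good biofilms, so stain the parent with crystal violet first. Grow it undisturbed in polystyrene for 24 hours, wash twice, and lyse the attached layer alongside your broth cells. Coat each at 2 µg/mL, using parent lysates for both groups, and include naive sera. Get both readouts before you write "no effect".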